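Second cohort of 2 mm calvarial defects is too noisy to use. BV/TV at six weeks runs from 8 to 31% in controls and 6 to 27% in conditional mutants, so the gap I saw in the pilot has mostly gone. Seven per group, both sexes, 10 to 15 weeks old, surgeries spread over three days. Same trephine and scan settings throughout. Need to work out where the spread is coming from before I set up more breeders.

My first suspect is defect position, since holes nearer a suture heal better, followed by dural damage, then sex and age. I'll measure distance to the sutures on the existing scans and plot BV/TV against that, surgery day, sex and age, marking genotype. First I should recenter a fixed 2 mm cylinder on each defect, blinded, because catching the rim inflates BV/TV.

If position explains it, I'll use a drilling template. Clustering by day, or poor healers with bleeding in my notes, would point to technique, so I'd practice sparing the dura and irrigate continuously.

Next time I'll use one sex at 12 to 14 weeks and balance genotypes within days. The pilot may have overstated the gap. With an SD near 8, detecting 8 points needs about 17 per group.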